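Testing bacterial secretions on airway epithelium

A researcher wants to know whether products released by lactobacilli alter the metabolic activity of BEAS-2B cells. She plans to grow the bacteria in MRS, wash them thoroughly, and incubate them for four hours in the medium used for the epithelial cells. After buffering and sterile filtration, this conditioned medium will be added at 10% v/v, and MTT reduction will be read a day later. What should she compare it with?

Most workers would reach for the same medium incubated without bacteria, and that is the correct choice.

A 10% dose does cause trouble when the liquid being added is spent MRS. The broth alone halves the BEAS-2B MTT signal at about 3% in 24 hours, and its damage is easily credited to the bacteria. Such experiments need a broth titration before a dose is chosen. Here, however, washing removes the MRS before the secretions are collected. The cells receive bacterial products in their own medium, so an MRS dilution series would describe an exposure they never have.

To prepare the control, incubate bacteria-free medium for the same four hours, match its buffering and pH, and pass it through the same type of filter. Include untreated wells and cell-free blanks for both preparations. Subtract the blanks, divide the conditioned-medium signal by the control signal, and repeat with independent bacterial cultures.

She should go ahead at 10%, with the mock-incubated medium at 10% as her comparison.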